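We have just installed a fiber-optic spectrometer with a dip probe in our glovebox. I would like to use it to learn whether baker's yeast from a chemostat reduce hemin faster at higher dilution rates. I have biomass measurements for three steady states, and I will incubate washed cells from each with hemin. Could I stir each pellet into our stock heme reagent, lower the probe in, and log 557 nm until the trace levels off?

Separate the yeast before the probe goes in. Stock heme reagent is commonly 40% pyridine, in which cells produce a growing ferrous peak, presumably as their membranes fail. Waiting for a plateau would count that artifact as activity.

Suspend the pellet in oxygen-free 10% pyridine and 0.2 M NaOH, with no ferricyanide. Allow 1–2 minutes, spin hard, and draw the liquid into a clean vial. Now increase pyridine to 20% and begin logging. Alkaline extracts made with 10–20% should give nearly flat traces, so investigate any climb as possible leakage.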